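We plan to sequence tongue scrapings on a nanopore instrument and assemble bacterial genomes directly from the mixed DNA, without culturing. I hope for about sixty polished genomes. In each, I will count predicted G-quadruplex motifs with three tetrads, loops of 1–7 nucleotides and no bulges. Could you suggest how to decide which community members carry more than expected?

A quick comparison with whole-genome shuffles could report excesses that local composition already accounts for. In oral bacteria, roughly four in five such calls disappear when composition is preserved within 1-kb windows. Expect something similar in your assemblies.

Shuffle both across whole contigs and within 1-kb windows, preserving dinucleotides, and test your counts against each expectation. Wherever either shows an excess, flag motifs whose sequence recurs. Lost calls could reflect diffuse G-rich background, repeats or motif clusters, so they don't establish chance origin. Report both results, reserving an unqualified "enriched" for genomes that pass both.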